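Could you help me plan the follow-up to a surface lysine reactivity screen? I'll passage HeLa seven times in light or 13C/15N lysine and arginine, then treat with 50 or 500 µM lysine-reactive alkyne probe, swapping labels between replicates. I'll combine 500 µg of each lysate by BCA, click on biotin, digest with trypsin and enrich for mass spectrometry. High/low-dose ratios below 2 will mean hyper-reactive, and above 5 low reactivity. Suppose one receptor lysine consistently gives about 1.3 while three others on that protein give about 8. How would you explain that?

A tenfold increase in probe gives nearly tenfold more labelling at a slowly reacting lysine, but little extra at one already close to completion. Under simple pseudo-first-order kinetics, a ratio of 1.3 means roughly 77% labelling at 50 µM and saturation at 500 µM. A ratio of 8 means roughly 5% and 40%, implying an apparent rate difference of about thirtyfold.

Incomplete isotope incorporation, arginine-to-proline conversion or unequal mixing could distort ratios, but the distortion here would have to be sixfold and confined to one site. Seven passages should give essentially complete incorporation. A BCA mixing error, perhaps 10 to 20%, would shift all four sites together, as would a change in receptor abundance. Peptide-specific conversion or interference in one isotope channel would push the dose ratio in opposite directions when the labels were swapped. None explains a consistent 1.3 beside three values of 8.

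The best explanation is therefore one hyper-reactive lysine on a receptor whose other three measured lysines have low reactivity. Its local environment probably lowers its pKa or favours probe access and positioning. For follow-up, confirm the site assignment in the fragment spectra and run a lower dose series, roughly 5 to 100 µM at the same exposure time, expecting half-maximal labelling near 25 µM. Then map the residue onto the structure and test a lysine-to-arginine mutant for surface expression, ligand binding and signalling, since reactivity alone does not establish function.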